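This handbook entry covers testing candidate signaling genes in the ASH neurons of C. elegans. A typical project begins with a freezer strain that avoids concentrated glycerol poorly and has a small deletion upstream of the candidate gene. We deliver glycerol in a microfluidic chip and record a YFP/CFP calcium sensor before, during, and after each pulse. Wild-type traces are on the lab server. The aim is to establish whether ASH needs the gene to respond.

1. **Obtain a true null and cross the same sensor into both mutants.** This step matters most, because an upstream deletion can impair avoidance while leaving function in ASH. In AFD, the promoter allele tax-2(p694) boosts the late CO2 rise, whereas the null tax-2(ot25) removes it. Neither silences the cell completely.

2. **Check the promoters on the sensor and any rescue construct.** They may depend on your gene, as gcy-8 depends on tax-2.

3. **Keep and genotype dim progeny.** Picking only bright worms may discard the null homozygotes.

4. **Sequence both alleles.** Recorded deletion sizes are sometimes wrong.

5. **Measure baseline brightness and lengthen exposures where needed.** Give each mutant wild-type controls at its own settings so that acquisition differences do not look like defects.

6. **Record roughly 10–20 animals per genotype across several days.** Include buffer-to-buffer switches to reveal flow artifacts.

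7. **Score each phase separately.** Use wild-type traces to set windows for the onset, sustained, and removal responses, where present. Calculate (Rf − R0)/R0, with Rf as the mean YFP/CFP ratio in the window. Take R0 just before the pulse for the first two phases and just before removal for the third. A whole-pulse average blends phases, and a maximum reports only the largest.

8. **Check the noise before declaring a phase missing.** A change of wild-type size must be detectable at the mutant's brightness.

9. **Judge requirement from the null.** Defects shared by both alleles are the most secure, and activity remaining in the null suggests another pathway.

10. **Report disagreements without assuming their cause.** Residual expression, other affected neurons, genetic background, and sensor level are all possible. ASH-specific rescue helps distinguish them.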